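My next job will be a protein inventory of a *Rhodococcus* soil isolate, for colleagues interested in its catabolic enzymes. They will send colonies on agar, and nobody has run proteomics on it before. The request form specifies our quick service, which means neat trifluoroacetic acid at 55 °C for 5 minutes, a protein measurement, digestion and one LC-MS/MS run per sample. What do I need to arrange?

I'm tempted to accept the preparation once the cells are dead and there is enough protein. But an inventory is built from identified peptides, and acid lysis can satisfy both conditions while delivering far fewer of those than bead-beating. I have no evidence either way for this isolate, so I need a direct comparison.

I'll split a single harvest into six washed portions, each matching 2 mL at OD600 = 1. Three get 50 µL of acid under the requested conditions, followed by 450 µL of 2 M Tris base. Three get 500 µL of buffered 8 M urea without heat, then 0.1 mm silica beads for three 45-second rounds at 6.5 m/s, 90 seconds apart. I'll spin those down and digest them by SP3. Both sets need plating to verify inactivation.

The readout must be fair, so I'll match peptide loads, use one acquisition method and turn match-between-runs off. Similar peptide counts mean the quick service stays. If the acid gives clearly fewer, or there is no instrument time for comparing, I'll book the bead-beater for the whole job.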